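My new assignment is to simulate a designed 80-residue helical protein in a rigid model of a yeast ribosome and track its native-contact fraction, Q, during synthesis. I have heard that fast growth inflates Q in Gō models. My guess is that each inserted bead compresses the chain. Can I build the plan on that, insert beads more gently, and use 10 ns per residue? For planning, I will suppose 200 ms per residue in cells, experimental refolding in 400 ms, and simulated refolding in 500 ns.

Each point on a Q profile comes from adding a bead, letting the chain move for a set interval, and counting its native contacts. The count can therefore reflect the growth procedure as well as the protein's tendency to fold. In Brownian dynamics of CI2 in a purely repulsive ribosome, with refolding taking about 300 ns, Q is too high at around 10 ns per residue and converged at 100 ns. My system differs, so that gives me a reason to check my own threshold.

Compression at insertion is a possible cause, but I cannot treat it as established. Residues might instead be crowding together because they arrive faster than the chain diffuses outward, and gentler insertion could leave that untouched. Slowing down works in both cases, so my plan should rest on the interval.

First, I will scale the contact energy and dihedral barriers together to match the experimental folding free energy, and then confirm the calibrated model's refolding time. Making it extra stable to hurry things along would introduce another distortion.

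Next, I need a starting interval. Assuming that preserving the experimental ratio of synthesis time to refolding time is adequate, I multiply the real time per residue by the simulated refolding time and divide by the experimental refolding time. That gives 200 ms × 500 ns / 400 ms, or 250 ns per residue, which is 25 times what I had in mind.

Then I will test that assumption with about 50 production trajectories at 250 ns and about five at 2,500 ns, using the same insertion routine throughout. I will compare mean Q at every chain length. Agreement within sampling uncertainty lets me keep the interval, while disagreement means slowing down and repeating the comparison. A gentler routine would need this same check.

I will leave the insertion code alone and request time for the 250 ns runs and their slower controls.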